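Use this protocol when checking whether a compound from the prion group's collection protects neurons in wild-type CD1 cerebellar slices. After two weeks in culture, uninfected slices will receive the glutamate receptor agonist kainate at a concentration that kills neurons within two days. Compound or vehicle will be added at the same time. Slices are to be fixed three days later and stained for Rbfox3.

Prion-infected CD1 slices need months of culture because their neuronal staining falls detectably only around day 140. Kainate kills within two days here, so the short endpoint already contains damage to prevent.

1. Include unchallenged slices of the same age to define normal staining.
2. Fix all groups together so that culture age is equal.
3. Measure Rbfox3-positive area in the granule layer, and confirm loss with kainate plus vehicle to validate the challenge.
4. Keep the three-day harvest, and judge protection by comparing compound with vehicle in the challenged slices.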